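Dear student,

A biochemist naturally assumes that an enzyme made in E. coli arrives without phosphate groups. Yet it can come already phosphorylated and active, probably through the work of bacterial kinases. Adding the kinase that ought to activate it then changes little, and phosphorylation seems unnecessary.

Cell biologists meet something similar in neuron-like PC12 cells given the D1 dopamine receptor. These sprout extensions with no drug added, probably in response to dopamine they release themselves, so a drug that stimulates the receptor can look feeble. In both cases, the baseline apparently has its own supply of the thing being tested.

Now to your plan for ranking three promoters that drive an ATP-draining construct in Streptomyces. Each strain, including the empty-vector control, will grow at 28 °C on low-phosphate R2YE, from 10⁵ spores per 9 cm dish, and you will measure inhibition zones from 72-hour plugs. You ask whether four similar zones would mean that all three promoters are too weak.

Your control may have a private supply too, in this case of energy shortage. Like the bacterial kinases and the released dopamine, crowding can act regardless of what you add, probably by exhausting nutrients. The control would read high, and you could reject three good promoters. You have no clean equivalent of a phosphatase or receptor blocker, so you must keep the stimulus from arising early.

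A dense lawn can turn on antibiotic production and conceal an ATP drain. Not every laboratory finds this, so test your control at 10³, 10⁴ and 10⁵ spores, always on 20 mL of agar. Start the ranking at about 10³, provided growth is reproducible and control zones stay small. If the zones still match, compare extracts by LC-MS before condemning a promoter, since equal zones can hide large chemical differences.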